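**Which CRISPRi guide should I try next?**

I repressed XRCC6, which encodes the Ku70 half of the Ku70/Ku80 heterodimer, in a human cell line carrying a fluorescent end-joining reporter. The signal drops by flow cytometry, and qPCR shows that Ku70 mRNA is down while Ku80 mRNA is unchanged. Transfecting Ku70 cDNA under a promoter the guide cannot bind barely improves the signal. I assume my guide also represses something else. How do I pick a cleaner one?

**Best answer**

Before replacing the guide, transfect Ku70 and Ku80 together. Each depends on the other for stability, and normal Ku80 mRNA does not mean that enough Ku80 protein is available. Your add-back could therefore fail even with a perfectly specific guide.

1. Give the repressed cells empty vector, Ku70, Ku80 or both, using matching promoters and equal total DNA. Gate on transfected cells.
2. Give cells with a non-targeting guide empty vector, Ku80 or both subunits, to establish the baseline and any overexpression effects.
3. Vary the Ku70 dose with Ku80 present, and keep the lowest that restores the signal fully.
4. Blot both proteins in total and soluble fractions.

Judge each rescue against both the repressed and baseline samples. Recovery with the pair, but neither single cDNA, supports an on-target effect. Repressing Ku80 should then give a similar defect.

Some cells have enough spare partner for one cDNA to work, and evidence from other complexes is limited, so treat this as a test. If a soluble, well-expressed pair also fails, a new guide makes sense.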